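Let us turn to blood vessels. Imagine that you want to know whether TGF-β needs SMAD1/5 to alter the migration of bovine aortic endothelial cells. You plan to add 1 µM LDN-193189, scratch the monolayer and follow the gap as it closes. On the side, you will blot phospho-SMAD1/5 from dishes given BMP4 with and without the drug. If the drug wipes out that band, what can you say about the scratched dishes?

Each band reflects a drug acting against one particular stimulus. In mammary MDA-MB-231 and NMuMG cells, this dose silences BMP4-induced phospho-SMAD1/5, yet part of the TGF-β-induced signal escapes. So BMP4 cannot vouch for your scratches. In those lines, at 2 ng/ml TGF-β1, adding SB-431542 (0.25 and 0.125 µM, respectively) clears the remainder and mostly preserves phospho-SMAD2.

Endothelium may behave differently. Blot LDN-193189-treated cells with and without TGF-β at the peak, around one hour. If TGF-β strengthens the band, try the two drugs together, starting from those doses, and verify that phospho-SMAD2 survives before you scratch.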